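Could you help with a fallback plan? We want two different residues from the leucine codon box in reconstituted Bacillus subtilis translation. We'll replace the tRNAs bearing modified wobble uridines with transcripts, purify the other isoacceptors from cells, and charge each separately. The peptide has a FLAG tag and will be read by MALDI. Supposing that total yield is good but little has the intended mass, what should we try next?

Your design puts newcomers beside residents that need the same machinery. With a shared resource, whatever the residents take is denied to the newcomers, however sound those are. Antibiotic engineers meet a similar pattern in E. coli: installing a sugar-attaching pathway can collapse output, for unknown reasons, while deleting host pathways that consume the sugar precursor raises it greatly.

For you, the contested resource is each codon waiting in the ribosome. If a cell-derived tRNA takes it, you get full-length peptide with the wrong residue, and might discard a perfectly good transcript.

I would next make every competing isoacceptor as a transcript. In E. coli translation, that evenly matched set splits leucine codons more cleanly than replacing just the wobble readers, probably because modifications let native tRNAs win despite a mismatch. Hyperaccurate ribosomes are worth adding, but there they block third-position G:A pairing and still allow C:A, so watch A-ending codons.

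For Bacillus this is only a suspicion. To settle it, load each tRNA with its own leucine isotopologue, verify equal charged amounts, and translate single-codon reporters at about 5 µM per tRNA, without free leucine or its synthetase. Compare your mixed set with the all-transcript set. If invasion is responsible, the intruder's label should recede in the latter.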